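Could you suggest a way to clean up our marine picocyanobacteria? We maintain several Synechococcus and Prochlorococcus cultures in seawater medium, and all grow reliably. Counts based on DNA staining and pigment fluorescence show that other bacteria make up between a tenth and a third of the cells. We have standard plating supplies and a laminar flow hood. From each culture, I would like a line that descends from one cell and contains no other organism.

Grow single cells on a membrane above living helper bacteria. Picocyanobacteria often die without heterotrophs, yet pour-plate colonies often stay contaminated, probably because bacteria swim through the agar. A membrane allows chemical exchange while keeping cells apart.

1. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM, and sodium bicarbonate to 6 mM.
2. At 35°C, add mid-exponential Alteromonas to 100,000 cells/mL, pour, and let it set.
3. Dilute the cyanobacteria to 500, 250, and 125 cells/mL. Lay a 0.2 µm polyethersulfone filter on each plate and immediately apply twelve 10 µL spots.
4. Dry the spots completely in the hood, allowing 30–60 minutes. Take most care here, because contaminants swim and multiply in wet spots.
5. Seal and incubate upright under your usual conditions for four to six weeks.
6. Pick from the most dilute spots. Counts near 1.25 colonies per spot support single-cell origin, while much lower counts leave it uncertain.
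7. Reject clones that cloud marine broth within three days or contain SYBR-stained cells lacking chlorophyll. Retest after scale-up.

Some strains will fail, so try a second helper before giving up.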